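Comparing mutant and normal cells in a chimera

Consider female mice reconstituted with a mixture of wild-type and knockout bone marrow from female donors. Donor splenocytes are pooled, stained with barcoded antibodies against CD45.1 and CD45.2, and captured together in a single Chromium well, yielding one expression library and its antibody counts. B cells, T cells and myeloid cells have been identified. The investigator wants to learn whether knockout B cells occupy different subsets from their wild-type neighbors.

The analysis depends on how genotype relates to sample processing. Where mutant and control cells are prepared as separate libraries, a few genes, notably Cmss1 and Cdk8, may shift across all lineages for technical reasons and pull subclusters apart. Such designs call for a comparison of libraries within each lineage and a longer exclusion list. In this experiment both genotypes belong to the same library, so its peculiarities apply to both. Standard subclustering is appropriate.

1. Remove low-quality cells and predicted doublets. Normalize the antibody counts and assign each cell to its donor by CD45 allele, setting ambiguous cells aside.

2. Extract the B cells of both genotypes into one object and normalize their RNA counts. Analyzing them jointly ensures that a subset has the same definition for each donor.

3. Choose roughly 2,000 variable genes, omitting the laboratory's routine list. For B cells, this normally includes immunoglobulin variable segments, which otherwise group cells by receptor usage.

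4. Scale the data, compute principal components, and cluster on a nearest-neighbor graph. Do not regress out or integrate over genotype, because that could erase the difference being sought.

5. Annotate the clusters from their markers, looking for transitional, follicular, marginal zone and germinal center populations.

6. Express each subset as a proportion of that donor's B cells. Raw cell numbers are misleading when the two marrows engraft unequally.

7. Compare expression between genotypes within each subset, and report effect sizes. A gene that also changes in T cells and myeloid cells needs no special exclusion, since the deletion is present in all three lineages.

A well-defined cluster enriched for knockout cells can be read as a biological difference between the donor populations in a shared environment. Because recipients were pooled, its consistency between animals remains to be established, for example by flow cytometry of individual spleens.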